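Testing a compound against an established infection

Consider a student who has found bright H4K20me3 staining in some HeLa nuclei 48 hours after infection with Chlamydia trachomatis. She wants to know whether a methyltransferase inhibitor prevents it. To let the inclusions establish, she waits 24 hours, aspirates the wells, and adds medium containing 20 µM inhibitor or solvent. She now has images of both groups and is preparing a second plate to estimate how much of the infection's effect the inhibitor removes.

Images like these record the metabolic history of a culture as well as its drug treatment. Late in infection, demethylase activity falls, the demethylase inhibitor succinate accumulates, and histone methylation rises. Fresh medium at 24 hours partly suppresses that rise, perhaps by restoring iron and α-ketoglutarate, although the mechanism is unproven.

The student's comparison is fair, since both groups were fed. However, her solvent wells understate the infection's effect and leave less signal for the inhibitor to remove. Nothing on her first plate can reveal this. The second should be run as follows.

1. Assign triplicate wells to inhibitor, solvent, untouched, and fresh medium alone, for both infected and mock-infected cells. This fills 24 wells. The untouched infected wells are the essential addition.
2. Dose into the medium already present. The volume to add equals well volume × final concentration / (stock concentration − final concentration). Reaching 20 µM in 500 µL takes 2.0 µL of 5 mM stock.
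3. Withdraw about 100 µL from the well, mix in the stock, return it, and rock the plate. Do the same with solvent. If replacement is unavoidable, refresh both groups alike and retain the untouched wells. Keep volume, cell density, and feeding times constant between experiments.
4. At 48 hours, measure individual nuclei, excluding the DAPI-stained inclusions. Since only some cells respond, report both intensities and the percentage above twice the corresponding uninfected mean.
5. Confirm hypermethylation in untouched infected wells. Compare these with fresh-medium wells to measure the loss from feeding, and with solvent wells to check that direct dosing preserved the signal, which should not be assumed. Then compare inhibitor with solvent.
6. Measure inclusion fluorescence or infectious progeny. Methylation follows bacterial load, so slower bacterial growth can resemble a direct effect on chromatin.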